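When does a treatment alter its own measurement?

In Raman microscopy, scattered laser light reports how liquid crystal molecules turn in an electric field. The field also distorts the focus by different amounts at different depths, exaggerating differences in turning.

In malaria screens, damaged dormant parasites remain countable until liver cells clear them. Doses toxic to those cells can make an active drug look useless, possibly by stalling clearance. The mechanisms differ, but in each case treatment reaches a step between event and reading.

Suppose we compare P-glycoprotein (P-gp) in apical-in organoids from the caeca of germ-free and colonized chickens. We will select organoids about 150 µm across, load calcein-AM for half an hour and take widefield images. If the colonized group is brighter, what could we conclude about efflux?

This reading also has an intermediate step open to the treatment, so changes there could be mistaken for transport.

| Case | Treatment | Intermediate step | Error |
|---|---|---|---|
| Raman | Field | Focusing | Exaggerated difference |
| Malaria | Drug | Clearance | Missed activity |
| Organoids | Colonization | Possibly faster dye hydrolysis | Underestimated efflux |

We could not conclude even which group pumps more. In mice, colonization can strongly induce carboxylesterases as well as P-gp, probably letting brightness and pump rise together. For chickens, test that suspicion by measuring hydrolysis in lysates. Whatever it shows, exported dye remains in the imaged lumen. Report brightness only, then compare tariquidar-sensitive digoxin transport, in both directions, across intact insert monolayers.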